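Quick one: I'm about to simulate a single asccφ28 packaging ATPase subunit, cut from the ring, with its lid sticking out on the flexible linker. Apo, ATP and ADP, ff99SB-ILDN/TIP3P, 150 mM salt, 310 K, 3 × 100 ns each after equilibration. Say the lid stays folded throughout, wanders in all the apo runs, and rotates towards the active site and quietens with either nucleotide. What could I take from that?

Cutting out the subunit removes the neighbour that the lid normally rests against, so some wandering is expected. But all three states lack that neighbour, and the lid stays folded, so a consistent difference points to the nucleotide. Three 100 ns runs each can support that qualitative trend, though they won't give converged populations or the size of the motion in the ring. I'd align on the ATPase core and report lid angle, fluctuations and nucleotide contacts for each run.

You can say that, in the simulated monomer, either nucleotide draws the lid towards the active site and restrains it, without needing the γ-phosphate. That suggests a plausible way for binding to move the adjacent subunit.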